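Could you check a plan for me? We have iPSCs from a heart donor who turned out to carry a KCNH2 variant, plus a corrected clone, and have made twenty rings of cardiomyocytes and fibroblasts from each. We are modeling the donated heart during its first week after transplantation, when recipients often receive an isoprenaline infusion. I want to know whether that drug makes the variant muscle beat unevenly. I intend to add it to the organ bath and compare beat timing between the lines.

Bath dosing suits this question. It can mislead when it stands in for sympathetic nerves, because KCNH2 variants can make those neurons hyperactive, and an added agonist bypasses their firing and local release. However, transplantation cuts the heart's sympathetic supply, and any regrowth takes months or longer. Your stimulus is a circulating drug acting on muscle, which your rings already model.

1. Titrate calcium to half-maximal contraction and let the rings settle at a constant temperature.
2. Record spontaneous beating as a baseline.
3. Add freshly prepared isoprenaline in increasing concentrations, from the low nanomolar range up to 1 µM. Give a few rings from each line vehicle on the same schedule.
4. At each concentration, calculate the rate and the standard deviation of interbeat intervals over equal windows.
5. Compare changes from baseline between variant and corrected rings. Read the traces too, since smooth acceleration can widen the spread without any extra beats.
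6. Follow up suspected afterdepolarizations with voltage recordings.

If the rhythm stays even, report that isoprenaline did not provoke irregular beating in this muscle over the range tested.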